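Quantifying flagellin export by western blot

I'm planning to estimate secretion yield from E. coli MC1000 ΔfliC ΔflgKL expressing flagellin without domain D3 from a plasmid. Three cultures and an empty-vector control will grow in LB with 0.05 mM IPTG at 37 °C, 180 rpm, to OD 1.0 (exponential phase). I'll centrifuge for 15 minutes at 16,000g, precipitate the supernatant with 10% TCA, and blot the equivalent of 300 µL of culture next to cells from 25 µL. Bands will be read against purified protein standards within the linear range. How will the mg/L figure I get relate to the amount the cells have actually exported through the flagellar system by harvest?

Flagellin starts in the cytoplasm, and deleting D3 leaves its N-terminal export signal and C-terminal FliS-binding region intact. After passing through the hook, it would normally join a filament and pellet with the cells. Without FlgK and FlgL, however, there is no junction on which to assemble, so it escapes as monomer. Unseeded polymerization is unlikely at mg/L concentrations in LB, and extensive proteolysis is unlikely during a short exponential culture. Nearly all exported protein should therefore remain in the supernatant at 16,000g.

Lysis could add flagellin that was never exported. The supernatant lane represents twelve times as much culture as the cell lane, so 1% lysis would give a band about 12% as strong as the cellular band. Explaining equally strong bands would require about 8% lysis, far more than expected from mildly induced, exponentially growing cells or this centrifugation. Leakage matters mainly if the supernatant band is comparatively faint, in which case a GroEL blot would size its contribution.

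Protein can next be left behind during TCA precipitation, washing and redissolving. Directly loaded standards account for transfer and detection but miss these losses. Flagellin precipitates well in 10% TCA, so a rough expectation is a loss of 10–30%, with more possible if it is very dilute. Spiking purified protein into empty-vector supernatant before precipitation measures this recovery. The standard should be the same ΔD3 protein, or share the detected tag, so that equal amounts give equal signals.

The mg/L figure should be a reasonable, probably slightly low, estimate of cumulative flagellar export by harvest. Dividing the nanograms in the supernatant band by 300 gives mg/L, and dividing again by fractional spike recovery corrects for handling. Nanograms in the cell band divided by 25 give the separate, essentially unexported pool.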